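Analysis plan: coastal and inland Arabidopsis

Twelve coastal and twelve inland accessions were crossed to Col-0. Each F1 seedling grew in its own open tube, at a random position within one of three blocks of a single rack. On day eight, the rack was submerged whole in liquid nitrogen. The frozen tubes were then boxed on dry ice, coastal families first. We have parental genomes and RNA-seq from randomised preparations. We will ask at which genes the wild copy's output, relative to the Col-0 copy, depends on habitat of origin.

The standard analysis compares allelic ratios directly between populations, and its weakness is that it assumes harvest conditions cancel. Two alleles can respond differently to light, temperature or the clock, so ratios can drift while living plants wait their turn. A sequential harvest therefore needs interleaved groups and a term for order.

Here, one plunge stopped transcription in every seedling together. Boxing order applied only to frozen tissue, and growing positions were randomised. There is no harvest order to model, so we will use the standard analysis.

We will phase parental SNPs against Col-0, discard reads that fail remapping after allele swapping, and count each assignable read once per gene. After pooling sibling counts within blocks, we will fit log2(wild count/Col-0 count) = habitat + block, with precision weights and a random effect for accession. We will confirm that ratios centre on zero, that variation exceeds counting noise, and that relatives agree.

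Habitat effects passing false discovery control will be reported as evidence of cis-regulatory divergence in seedlings under these conditions, without any claim of adaptation.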